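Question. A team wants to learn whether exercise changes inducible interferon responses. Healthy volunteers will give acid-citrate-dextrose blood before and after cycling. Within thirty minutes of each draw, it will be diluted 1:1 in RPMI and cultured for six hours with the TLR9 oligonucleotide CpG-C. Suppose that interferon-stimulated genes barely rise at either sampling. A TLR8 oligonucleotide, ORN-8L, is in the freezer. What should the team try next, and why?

Model answer. Deterioration during storage is the obvious worry, but blood cultured within half an hour is fresh. The weakness is that the stimulus was selected by receptor alone. Knowing the receptor says what a ligand can do in favourable conditions, whereas its chemical form and the surrounding sample help decide what it actually does.

CpG-C induces interferon in isolated mononuclear cells (PBMCs), but the team is using whole blood. Changing to ORN-8L would change the receptor while keeping both the oligonucleotide chemistry and the matrix. A second blank might then persuade them that the blood cannot make interferon, and any effect of exercise would go unmeasured.

Under these conditions, both oligonucleotides can elicit predominantly IL-1/NF-κB genes with no apparent interferon program. The small molecules R837 and R848 do elicit one. Plasma might alter how oligonucleotides fold or bind, but this has not been established, and the pattern is not seen by every laboratory.

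The team should therefore try R848 next, within a diagnostic pilot. They should titrate CpG-C in blood and PBMCs from the same volunteers, and give further blood wells R848 or recombinant IFN-α. IFIT1, ISG15, MX1 and RSAD2 should be scored against unstimulated wells, apart from inflammatory genes such as IL1B. Working blood controls with a CpG-C response confined to PBMCs would implicate the matrix. The exercise experiment should then use R837 or R848, moving to PBMCs only if TLR9 itself matters.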